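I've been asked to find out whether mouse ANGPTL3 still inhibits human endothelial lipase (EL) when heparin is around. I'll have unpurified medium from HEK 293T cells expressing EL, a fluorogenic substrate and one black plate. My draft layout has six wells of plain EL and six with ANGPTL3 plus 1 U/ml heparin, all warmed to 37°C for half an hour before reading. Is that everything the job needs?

My draft changes two things at once. At this dose, heparin blocks ANGPTL3 inhibition but can also make warm EL lose activity faster, so I could credit an idle inhibitor with the loss.

I need four groups incubated for the same time: EL alone, with ANGPTL3, with heparin and with both. Inhibition in heparin is then 1 − (both / heparin only). The first pair will show whether my ANGPTL3 works, provided harvest heparin is diluted to 0.008 U/ml. I'll add the two missing groups before I start.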